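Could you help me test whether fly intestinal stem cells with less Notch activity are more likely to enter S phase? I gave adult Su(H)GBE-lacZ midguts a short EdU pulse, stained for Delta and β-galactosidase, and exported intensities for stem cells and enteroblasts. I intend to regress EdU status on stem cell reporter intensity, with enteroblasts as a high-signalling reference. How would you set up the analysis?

Replace the predictor before fitting anything. Stem cells have a low resting level of Notch activity, but Su(H)GBE-lacZ reads as background in them. You would be regressing EdU on noise, and a flat slope would say nothing about the biology. E(spl)mβ-lacZ generally detects that resting level while retaining your bright enteroblast reference.

First, obtain the mβ line and prepare three groups: reporter alone, no reporter, and reporter with Notch RNAi under Dl-Gal4 or esg-Gal4 plus temperature-sensitive Gal80. Move adults from 18°C to 29°C for up to a week, matching temperature and reporter dosage in controls.

Next, repeat the pulse and stain for Delta, β-galactosidase and DNA. Count small Delta-positive cells as stem cells and adjacent Delta-negative progenitors as enteroblasts, preferably confirmed with esg-driven GFP. Reporter positivity no longer distinguishes them.

Use a few guts to choose settings that lift stem cells above reporter-free background, adding a lower, cross-calibrated exposure if enteroblasts saturate. Measure within eroded three-dimensional masks and calculate:

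Corrected intensity = cell mean − median of matching reporter-free cells.

Then plot all groups without a positivity cutoff. Enteroblasts should far exceed stem cells, and Notch RNAi should essentially eliminate the stem cell signal. That loss is your evidence that the predictor reflects Notch. Because RNAi also replaces bright enteroblasts with stem-like clusters, rule out spillover by checking that control stem cells away from bright neighbours still stain.

Finally, fit a logistic regression of EdU status on corrected intensity, using stem cells from the reporter-only group and a random intercept for each gut.

Interpret the slope as an association with reporter level. Support for mβ is qualitative, so twice the intensity need not mean twice the activity, and you should validate the measurements against your own controls. The stable enzyme also records transcription from well before your pulse.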